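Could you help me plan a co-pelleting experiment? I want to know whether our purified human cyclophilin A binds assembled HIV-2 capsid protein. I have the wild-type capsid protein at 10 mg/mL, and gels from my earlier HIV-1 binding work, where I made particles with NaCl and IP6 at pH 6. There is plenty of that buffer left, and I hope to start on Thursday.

Make fresh buffer, or you may have no lattice and mistake an empty pellet for lack of binding. HIV-2 capsid protein assembles within minutes in 1 M glutamate, but even 3 M NaCl with IP6 is ineffective. Work at pH 7.0 to obtain cones and tubes, since acid favors spheres.

1. Combine 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0. Add 1 µL of water and finally 52 µL of capsid protein.
2. After an hour at 37 °C, confirm ordered particles by negative-stain microscopy.
3. Incubate with cyclophilin A, keeping the buffer composition constant.
4. Centrifuge for ten minutes at 16,000 × g at room temperature, wash with complete assembly buffer, and compare total, supernatant and pellet lanes.

Include cyclophilin A alone, and remember that high salt can affect binding. Not every lab sees the same salt dependence, so test both anions on a small scale before Thursday.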